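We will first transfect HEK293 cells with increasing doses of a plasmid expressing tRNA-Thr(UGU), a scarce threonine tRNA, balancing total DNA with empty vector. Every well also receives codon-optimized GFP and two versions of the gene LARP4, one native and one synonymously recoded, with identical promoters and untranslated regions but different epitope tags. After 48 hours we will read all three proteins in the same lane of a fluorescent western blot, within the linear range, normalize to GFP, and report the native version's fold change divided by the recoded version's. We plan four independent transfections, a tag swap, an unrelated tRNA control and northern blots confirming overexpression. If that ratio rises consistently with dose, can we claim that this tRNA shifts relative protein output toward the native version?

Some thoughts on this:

The extra tRNA will decode threonine codons in every message in the cell, so our GFP reference could move with dose despite being codon-optimized. LARP4 could move it too, since that protein protects poly(A) tails and stabilizes mRNAs. But we divide native over GFP by recoded over GFP, all from the same lane, so the GFP term cancels exactly. A drifting reference would distort the individual fold changes while leaving their ratio untouched.

LARP4's activity deserves a second look, because it could feed back on our two transcripts. Both encode the same protein apart from the tag, carry the same untranslated regions and largely enter the same cells, so they meet one shared pool of LARP4. Equal stabilization divides out. If the native message is shorter-lived, it might benefit more, but that difference would still trace back to its coding sequence and be set off by adding tRNA. It would complicate a claim about faster decoding, whereas ours concerns only relative protein output.

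The tRNA plasmid also brings active polymerase III genes, whose products compete for processing and export, and empty vector does not match that burden. A stressed cell might favor one coding sequence over the other. However, the unrelated tRNA imposes a similar load, so a general effect should appear there as well, while the northerns will tell us whether the intended tRNA actually rose.

That leaves the tags, which can alter protein turnover and are detected with different efficiencies. Within the linear range, a constant detection factor disappears when each version is compared with its own baseline. Any dose-dependent tag effect would follow the tag and reverse the trend in the swap, so we would recognize it.

We can go ahead as planned. If the ratio rises across the four transfections, holds after the swap and stays flat with the unrelated tRNA, we can say with good confidence that this tRNA shifts relative output toward native LARP4 in these cells.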